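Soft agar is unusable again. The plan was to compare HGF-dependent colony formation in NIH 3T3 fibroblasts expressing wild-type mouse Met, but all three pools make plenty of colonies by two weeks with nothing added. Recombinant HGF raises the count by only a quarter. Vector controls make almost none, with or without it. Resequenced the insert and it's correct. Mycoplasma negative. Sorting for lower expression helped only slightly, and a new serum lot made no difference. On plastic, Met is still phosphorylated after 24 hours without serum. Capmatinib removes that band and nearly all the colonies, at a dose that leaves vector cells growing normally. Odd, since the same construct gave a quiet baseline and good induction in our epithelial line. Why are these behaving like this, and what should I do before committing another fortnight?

Your best bet is an autocrine loop. NIH 3T3 cells make their own HGF, which activates mouse Met and is known to transform them. Epithelial cells generally make little or none, which explains their quiet baseline. Vector cells have too little Met to respond, and added HGF does little because the receptor is already engaged.

The other candidate is ligand-independent activation from overexpression, although sorting should have helped more. Capmatinib blocks both, so it can't distinguish them.

I'd spend a few days on these before pouring more agar:

1. Starve the pools overnight with a neutralizing antibody validated against mouse HGF, alongside control IgG and capmatinib, then blot for Met pY1234/1235. A substantial drop supports the loop. Confirm that your antibody dose blocks recombinant mouse HGF.
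2. Put 48-hour conditioned medium from parental or vector 3T3 cells on your starved Met-expressing epithelial line for 10 to 15 minutes, with and without antibody. Include fresh medium and recombinant HGF controls. Collect it in low serum, since pro-HGF needs proteolytic activation.
3. If the medium is active but neutralization in the pools is incomplete, knock down Hgf with two independent siRNAs and confirm by qPCR. Autocrine signaling can be hard to block with antibody.

If the loop is confirmed and you need 3T3 cells, knock out Hgf in the parental line with two separate guides, then reintroduce Met. Your existing pools may already have been selected for transformation. You could also try growing fresh pools in capmatinib to keep Met quiet, washing it out thoroughly before plating. Washout lets the loop resume, so you would still need stable Hgf knockdown in both untreated and HGF wells. Pilot this on plastic, since drug carryover would blunt induction.

If the host is negotiable, the epithelial line is quicker, provided it forms colonies with HGF. Human MET with human HGF is another option in 3T3 cells, because mouse HGF activates the human receptor poorly.

If phosphorylation survives good HGF depletion, use a weaker or inducible promoter to bring Met closer to physiological levels.

Commit the fortnight once starved cells show low phospho-Met and clear induction. Keep the vector and capmatinib controls, and replenish HGF at 20 to 50 ng/mL every three days.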